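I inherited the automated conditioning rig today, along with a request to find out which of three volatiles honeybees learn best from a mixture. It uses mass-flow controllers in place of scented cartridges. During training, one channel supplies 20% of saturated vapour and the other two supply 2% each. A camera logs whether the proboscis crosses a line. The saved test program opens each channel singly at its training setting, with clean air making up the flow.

The camera stores one bit per trial, and nothing in the program goes below training strength. That combination worries me. A barely remembered volatile could send the proboscis over the line just as a well remembered one does. Setting every channel to 2% could leave that ceiling intact.

I need all three at about 0.2%, a tenth of the lowest training setting. If the controllers cannot meter that, I will add a dilution stage. The tenfold rule rests on slim evidence from liquid dilutions, so I should pilot it, going lower if everything ties with the mixture and partway back if responding collapses. Fresh bees must also prove able to learn and discriminate each volatile there.

I will program unrewarded blocks at 0.2%, 2% and 20%, with channels shuffled and short rewarded mixture trials between tests. I want at least 30 bees per mixture, with each channel leading in turn, plus an equal setting. For bees still answering the mixture, I will report proportions, Cochran's Q and Bonferroni-corrected McNemar comparisons, noting exclusions.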